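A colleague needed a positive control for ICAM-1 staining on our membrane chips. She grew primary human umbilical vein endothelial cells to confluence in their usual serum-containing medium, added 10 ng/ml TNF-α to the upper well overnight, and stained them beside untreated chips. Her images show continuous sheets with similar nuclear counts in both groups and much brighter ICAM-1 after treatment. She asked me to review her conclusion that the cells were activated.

Divide the background-subtracted ICAM-1 signal by that of the same-day untreated chips, and report the increase as activation. A dose this high is a concern when serum-free, stem-cell-derived brain endothelium receives TNF-α, IL-1β and IFN-γ together, because those layers can lose cells at only 50 to 100 pg/ml each. She used umbilical vein cells in serum with TNF-α alone, for which 10 ng/ml is routine, and her sheets remained whole. Her reading is sound, and she can keep this positive control as it is.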